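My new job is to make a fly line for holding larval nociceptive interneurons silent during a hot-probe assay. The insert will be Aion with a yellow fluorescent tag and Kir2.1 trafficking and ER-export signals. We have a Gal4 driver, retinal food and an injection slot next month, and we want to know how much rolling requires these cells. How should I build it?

The insert is already optimized for reaching the membrane, and whichever backbone I pick will set the dose on top of that. Past the amount needed to do its job, extra channel buys little and may interfere with the resting cell, conceivably because closed channels leak or because the protein strains the cell's machinery.

Reaching for the usual 20xUAS vector would put me in that territory. With this Aion in these neurons, behavior suffers before silencing. I could still get a light effect, be pleased with it, and report too small a requirement for the cells. I couldn't have deduced that from the signals alone, since KCR1 carries them successfully and would start at its validated 20xUAS.

For Aion I'll use 5xUAS pUAST-attB at attP2, a workable site though not a proven best. The first assay will set retinal-fed, unlit larvae against driver-only and effector-only controls. Any deficit means checking for stray light, retesting after closing light, and then cutting expression if it remains. Next I'll measure rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing at 595 nm. I'll keep the lowest tested expression that gives a normal baseline, adequate inhibition and recovery.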